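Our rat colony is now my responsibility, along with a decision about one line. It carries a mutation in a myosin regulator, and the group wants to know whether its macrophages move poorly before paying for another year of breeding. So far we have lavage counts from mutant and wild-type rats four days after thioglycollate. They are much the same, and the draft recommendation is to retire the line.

I must measure stimulated exit over a few hours before we give up these rats. Sluggish macrophages might reach the cavity late and also linger there, producing an unremarkable count. That explanation is unproven, but the existing numbers cannot exclude it.

The doses I know are for mice, so I will pilot an intraperitoneal LPS dose that clearly reduces wild-type rat macrophage recovery. Without that drop, the experiment tells me nothing. Next I will allocate rats of both genotypes at random to LPS or PBS on day 4 and count live macrophages four hours later. Using geometric means, I will calculate (mutant LPS/mutant PBS)/(wild-type LPS/wild-type PBS). A confidence interval wholly above 1 would point toward defective departure.

Independently of that outcome, cells that never saw LPS will go into transwells, with and without MCP-1. I won't normalize to baseline, which could erase a general slowness. Should the assays conflict, I will examine viability and cytokine responses, because death or altered LPS sensing can also change recovery. The retirement decision waits for both assays.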